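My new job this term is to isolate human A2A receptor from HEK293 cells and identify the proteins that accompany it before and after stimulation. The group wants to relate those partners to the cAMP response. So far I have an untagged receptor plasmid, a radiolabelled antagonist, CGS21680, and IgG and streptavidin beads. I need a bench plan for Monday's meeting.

The decision that matters most is which end carries the purification handle. My instinct is to use the long tail, because the N-terminus is short and has no signal peptide. On A2A that instinct misleads. A C-terminal cassette of protein G and streptavidin-binding peptide (SBP) weakens agonist potency about 20-fold while leaving antagonist affinity intact. Poor Gs coupling is the presumed reason. At the N-terminus, the cassette leaves both binding and cAMP responses normal.

1. I will assemble the promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and full-length receptor, keeping its native stop codon. I do not plan to add a signal peptide.
2. I will pick about three stable clones and make untagged lines alongside them. Antagonist saturation binding will give Kd and Bmax, letting me pair lines by expression so that surplus receptors do not mask a defect.
3. I will measure cAMP across a full CGS21680 dilution series, because a saturating dose alone can miss a potency loss. I want EC50(tagged)/EC50(untagged) close to one, allowing for differences among clones, and a similar maximum.
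4. I will solubilise membranes from passing lines in 0.1–0.5% dodecyl maltoside, using 4 to 8 mg of detergent per mg of protein, then clarify and dilute to 0.1–0.2%.
5. I will bind the extract to IgG, release the receptor with TEV, recapture it on streptavidin through the remaining SBP and elute with biotin. Untransfected cells will go through everything in parallel to reveal background.
6. I will measure how much receptor reaches the surface. Some purified receptor will be immature and bound to chaperones from the endoplasmic reticulum, so I cannot assign every partner to the responsive pool.

On Monday I should also explain that normal cAMP curves do not vouch for phosphorylation, ubiquitination or internalisation. Any claim about those needs its own check.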